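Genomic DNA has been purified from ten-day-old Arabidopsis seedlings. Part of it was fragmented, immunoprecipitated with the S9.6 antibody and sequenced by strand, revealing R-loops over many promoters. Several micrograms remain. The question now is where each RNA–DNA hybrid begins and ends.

The antibody recovers whole fragments, so peak edges record where DNA was cut. Restriction digestion therefore reports restriction sites. To report junctions, an enzyme must cut there while sparing the hybrid needed for capture. Mung bean nuclease does both and removes the displaced strand. Hence, digest with 5 U in 100 µl overnight at 37 °C, purify, sonicate, immunoprecipitate and sequence. Random breaks scatter, whereas junction cuts stack read starts. Single-strand specificity alone is insufficient, since S1 shifts boundaries and degrades strand-specific maps. Evidence for base-level accuracy is thin, so verify it on a known synthetic junction.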